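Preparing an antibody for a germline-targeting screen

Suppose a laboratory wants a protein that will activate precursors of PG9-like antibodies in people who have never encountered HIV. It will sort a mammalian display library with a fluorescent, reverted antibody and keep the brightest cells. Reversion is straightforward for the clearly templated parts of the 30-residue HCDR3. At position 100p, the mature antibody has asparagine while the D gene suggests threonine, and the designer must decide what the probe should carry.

The best bet is tyrosine. Each person generates junctions independently, and among comparable loops in unexposed people, tyrosine is more common here than either apparent option. A probe carrying asparagine or threonine can therefore misrepresent the vaccine's target cells.

Such a residue is found by a wildcard search. Begin with deep heavy-chain repertoires from several unexposed donors. Write the reverted loop as a pattern from the D motif to an anchored end, retaining its spacing. Permit any amino acid at the ambiguous site, and either germline or mature residues at mutated D sites. Search loops of the same length, ignoring the V-D junction. Count each clonotype once per donor, and divide each residue's count by the total. Accept the leader if it recurs across donors and withstands removal of any one.

The resulting probe is workable, although an advantage in immunogen quality has not been demonstrated. It also represents only one junction, and even submicromolar binders can fail to recognize natural ones. Sort with the tyrosine probe, then retain the hits that bind diverse natural precursors.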